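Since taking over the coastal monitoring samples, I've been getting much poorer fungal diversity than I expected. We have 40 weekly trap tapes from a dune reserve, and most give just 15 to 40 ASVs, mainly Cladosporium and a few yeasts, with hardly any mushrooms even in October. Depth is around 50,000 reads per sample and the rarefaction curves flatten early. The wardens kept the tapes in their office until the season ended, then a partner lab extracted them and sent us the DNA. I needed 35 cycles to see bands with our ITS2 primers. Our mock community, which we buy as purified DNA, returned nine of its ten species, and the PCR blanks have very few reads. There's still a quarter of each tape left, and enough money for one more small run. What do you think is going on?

I suspect very few fungal genomes are reaching your PCR, most likely because the extraction broke spores poorly. Needing 35 cycles and seeing curves flatten early both fit, so deeper sequencing won't help. Your mock shows that PCR and sequencing work reasonably well, but it bypasses extraction.

Office storage comes next, especially if the tapes were damp, which could degrade DNA and let Cladosporium and yeasts grow. Onshore winds can also bring sparse catches, but I wouldn't conclude that yet.

Ask the partner lab about bead beating, tape area and elution volume, and the wardens about damp. Check that the tape itself went into the bead tube, since extracting only the dried residue of an acetone or ethanol soak can lose the DNA from adhesive PCR film, and possibly from your tape too. Then examine slivers of a few October tapes under a microscope. Plentiful basidiospores mean you are losing their DNA, hyphae or budding colonies suggest growth in storage, and nearly bare tape suggests a poor catch. Run fungal qPCR on the extracts, neat and at 1:10, to check quantity and inhibition.

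Practise on spore-spiked blank tape before touching the remaining quarters, checking that the adhesive survives beating. Then extract six to eight with thorough bead beating and a small elution volume, and sequence them beside their original extracts, a blank and a whole-cell mock. More copies per tape area and the return of mushrooms would justify redoing the rest. If nothing improves despite visible spores, storage damage is likeliest, and I would report dominant taxa only, backed by microscopy.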